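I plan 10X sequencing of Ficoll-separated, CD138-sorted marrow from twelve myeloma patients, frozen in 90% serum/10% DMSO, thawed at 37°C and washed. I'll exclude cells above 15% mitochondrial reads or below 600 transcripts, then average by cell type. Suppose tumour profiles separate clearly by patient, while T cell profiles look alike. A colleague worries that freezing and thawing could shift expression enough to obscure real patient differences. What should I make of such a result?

Let's start with what we measure: the relative mRNA counts in cells that survive thawing and pass our filters. Freezing can induce stress transcripts and lose fragile cells, plasma cells included. But DMSO preservation generally keeps the broad profiles of surviving cells, and the filters remove many damaged ones. To obscure patient differences, its effect would have to rival those caused by translocations and chromosome gains, which are large. If it did, we'd expect the tumours to blur together, whereas ours separate clearly.

Now suppose the tumours had no real differences, and variable handling created the separation. We'd expect T cells from the same samples to separate by patient too, with stress genes leading the way. They look alike, which argues against a sample-wide artefact, provided they were frozen and processed alongside the tumour cells, whether as sort carry-over or from the negative fraction. Plasma cells may be more sensitive, so the control isn't perfect, but we can readily see whether separation follows viability or FOS, JUN and heat-shock expression.

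What else could give the signal? Each clone makes enormous amounts of its own immunoglobulin transcripts, which alone can distinguish patients. That is real biology, but it says little about wider tumour programmes. We can remove those genes and renormalise. I'd expect separation to persist, with features such as CCND1, NSD2, MAF or chromosome dosage contributing.

So we should take the result largely at face value: the myelomas have patient-specific expression, while average T cell profiles are much more alike. Freezing has not obscured the major tumour differences and is unlikely to have created them. We shouldn't claim that the T cells are identical, since averaging can hide subset differences, or that subtle stress-related signals match fresh marrow. A paired fresh and frozen aliquot would be needed only for those finer claims about preservation.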